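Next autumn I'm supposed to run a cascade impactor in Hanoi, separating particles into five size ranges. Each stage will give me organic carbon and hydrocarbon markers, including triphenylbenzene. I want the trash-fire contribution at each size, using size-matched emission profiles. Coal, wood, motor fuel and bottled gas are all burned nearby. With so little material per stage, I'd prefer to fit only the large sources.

Small doesn't mean safe to drop. For winter fine particles in the Kathmandu Valley, omitting gas, assigned a percent or two of organic carbon, adds about half to the garbage estimate while barely affecting fit statistics. Whether my impactor fractions share that sensitivity needs checking, because it could distort my size distribution unnoticed. I'll include gas, then refit each stage with only gas removed and compare all contributions. Wherever the changes exceed model uncertainty, I'll plot both results. Elsewhere I'll plot the run with gas.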